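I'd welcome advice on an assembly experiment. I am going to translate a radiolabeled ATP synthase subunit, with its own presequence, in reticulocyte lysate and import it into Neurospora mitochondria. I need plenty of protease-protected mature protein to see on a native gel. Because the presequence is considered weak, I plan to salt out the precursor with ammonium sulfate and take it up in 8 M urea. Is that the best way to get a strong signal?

Test it first, because a weak presequence doesn't guarantee a gain. For reticulocyte-made DHFR fusions entering yeast mitochondria, this treatment helps weak Atp5 and harms strong Oxa1 and Su9, but the outcome for other proteins and organisms is open.

Split one translation and import equal inputs of treated and untreated subunit side by side, at your intended time and temperature. Include input lanes, proteinase K digestion and controls without membrane potential. Use urea for the assembly experiment only if it yields more protected mature protein. Otherwise, use the lysate directly.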